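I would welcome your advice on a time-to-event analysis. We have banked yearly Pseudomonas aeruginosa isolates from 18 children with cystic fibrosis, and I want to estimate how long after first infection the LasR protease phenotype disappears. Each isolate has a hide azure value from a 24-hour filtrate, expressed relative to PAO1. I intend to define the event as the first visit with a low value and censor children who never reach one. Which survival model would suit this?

Your values arise when any enzyme in a filtrate releases dye from hide. In some clinical backgrounds that release continues after LasR is lost, even though a laboratory mutant shows a clear fall. You could therefore date events late or censor children whose isolates have already changed. Fix the event definition before choosing a model.

1. Reassay the whole series on casein and elastin, especially isolates that now look normal. Use replicate filtrates matched for harvest density.
2. Measure clearing on skim milk agar and dye release from Elastin-Congo Red, translating each into relative activity with a wild-type dilution series.
3. Have someone unaware of dates and genotypes set cutoffs between parent and lasR mutant controls, preferably including clinical pairs.
4. Define the event as the first isolate that is low on both substrates. A high hide value does not reverse that call. Repeat discordant results and list persistent ones by substrate.
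5. Fit an interval-censored model, since the change occurs between visits.

No general error rate is available for correcting your old values, but comparing both sets will show which dates move.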